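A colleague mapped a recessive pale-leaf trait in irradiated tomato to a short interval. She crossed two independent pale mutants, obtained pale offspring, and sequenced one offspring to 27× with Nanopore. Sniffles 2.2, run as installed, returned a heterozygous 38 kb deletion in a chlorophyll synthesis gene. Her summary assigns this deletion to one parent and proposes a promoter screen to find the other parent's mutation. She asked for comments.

The promoter screen is premature, because the second mutation may be a large event already present in her alignments. Sniffles tests deletions longer than 50 kb by dividing central by flanking depth. Losing one copy gives about 0.5 and the cutoff is about 0.66, leaving little room for uneven coverage. A smaller deletion can therefore pass while a bigger one opposite it vanishes.

She should mark the genotype unresolved and plot depth for several megabases around the gene, choosing bins that smooth out noise in normal regions. Doubling the ratio of local to diploid depth gives copy number. Overlapping deletions would leave a shared stretch near zero.

Next she should repeat the calling with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and inspect junction reads and depth for each new call. This may retrieve a deletion, but a plateau at three or four copies needs attention even without a call, as retuning and realigning can both miss large gains. Any pair needs phasing. These permissive settings have had little testing, so a known tomato deletion would be a useful control.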